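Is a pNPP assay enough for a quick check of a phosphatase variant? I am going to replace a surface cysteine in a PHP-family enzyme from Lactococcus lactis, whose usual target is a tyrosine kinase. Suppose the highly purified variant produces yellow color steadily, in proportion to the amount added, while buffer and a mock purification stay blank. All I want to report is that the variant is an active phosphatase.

Your variant would be giving a positive signal, and that settles which assay you need. Artificial substrates are sufficient to show that an enzyme is active.

The time to insist on the partner kinase is when someone wants to call a mutant dead. Php1 H64A, for instance, does nothing detectable to pNPP but still dephosphorylates its kinase in vitro, so a blank well cannot qualify an inactive control. Your claim rests on product actually appearing, with controls for spontaneous hydrolysis and for contaminants from the purification.

Go ahead with the ordinary assay. Use a buffer and metal that suit the wild-type enzyme, follow absorbance at 405 nm, and take the slope over the initial linear stretch. Subtract the buffer slope, convert to product using p-nitrophenol standards in the same buffer, and divide by the amount of protein. With the readings you describe, report the variant as an active phosphatase and give its specific activity on pNPP.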